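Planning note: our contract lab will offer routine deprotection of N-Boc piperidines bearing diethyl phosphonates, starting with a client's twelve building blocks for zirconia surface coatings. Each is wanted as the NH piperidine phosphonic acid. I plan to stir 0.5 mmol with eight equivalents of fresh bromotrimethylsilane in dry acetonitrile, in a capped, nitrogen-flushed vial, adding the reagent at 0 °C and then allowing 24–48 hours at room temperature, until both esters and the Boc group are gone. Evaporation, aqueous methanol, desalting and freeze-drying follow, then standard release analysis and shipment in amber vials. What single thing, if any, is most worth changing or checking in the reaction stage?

Eight equivalents of bromotrimethylsilane comfortably cover two esters and one Boc group, and I am running to completion, so incomplete cleavage is a small concern. Boc loss could release about 12 mL of carbon dioxide plus some fairly soluble isobutene, which an ordinary reaction vial with generous headspace can accommodate. Acetonitrile may trap some tert-butyl cation, but the resulting N-tert-butylacetamide is neutral and should separate readily from my zwitterionic products.

I also have to account for the ethyl groups. They leave as two equivalents of ethyl bromide, which stays in the capped vial for up to two days, in a good solvent for substitution, while I unmask a secondary amine. As long as the nitrogen remains a silyl carbamate or a hydrobromide, it is protected. But fresh reagent in dry solvent supplies little hydrogen bromide, and Boc cleavage provides no surplus beyond what the amine itself would take up. I therefore cannot treat eight equivalents of silyl bromide as eight equivalents of acid, and any free or N-silyl piperidine could be ethylated.

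How much would form is a guess, and it may be very little. However, the N-ethyl phosphonic acid would be a nonvolatile zwitterion much like the product, so it would pass through evaporation, desalting and freeze-drying. It would also satisfy my endpoint, having lost both esters and Boc, and its phosphorus signal could overlap the product's. Release analysis should catch it, but only after I had made twelve batches that were hard to purify. Adding a base would favor alkylation, while sweeping with nitrogen would strip out reagent along with the ethyl bromide.

N-ethylation is the risk most worth checking before I commit the series. I will run one representative substrate as written and examine quenched aliquots by LC-MS, early and at 24 and 48 hours, for a species 28 mass units above the product. Because residual monoethyl ester has the same mass, I will assign any persistent peak by proton NMR, where N-ethyl and O-ethyl are easily distinguished.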